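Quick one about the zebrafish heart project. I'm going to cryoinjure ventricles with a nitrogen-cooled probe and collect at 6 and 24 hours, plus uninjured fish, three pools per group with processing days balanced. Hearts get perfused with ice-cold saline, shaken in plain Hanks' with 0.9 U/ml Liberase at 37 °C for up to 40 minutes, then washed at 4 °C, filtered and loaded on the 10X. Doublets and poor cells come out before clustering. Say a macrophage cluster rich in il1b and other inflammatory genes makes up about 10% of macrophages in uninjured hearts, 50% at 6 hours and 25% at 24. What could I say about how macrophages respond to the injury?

Let's follow a macrophage from heart to droplet. It has been living at about 28 °C, either in healthy tissue or near dying muscle. We chill it with saline, which nearly stops transcription, and then give it up to 40 minutes at 37 °C amid shaking, proteases and fresh debris. For a zebrafish cell, that is a heat shock as well as a wound. Within minutes it can start transcribing fos, jun and heat-shock genes, and there is time for some il1b. The cold wash then largely preserves whatever it has made.

Could we have manufactured the inflammatory cluster? A macrophage from an uninjured heart takes the same trip, and only 10% end up there. Digestion may account for some of that baseline, but a shared exposure doesn't explain a rise to 50% and a fall to 25%. Injured hearts would need to be digested quite differently, or their macrophages would need to react about five times as often. Priming could exaggerate the response, but it would itself be an effect of injury. Our cell has also spent six hours beside necrotic tissue, a strong il1b stimulus, so an entirely artificial state is unlikely. We should keep digestion times matched and check that heat-shock and immediate-early genes aren't what chiefly defines the cluster.

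We also don't know where our cell was before the injury. It could be a resident that switched state or a new arrival, and by 24 hours it could have quietened, died or been outnumbered. That limits the mechanism we can claim, but leaves the population shift intact.

So, if the pools agree, we can say that cryoinjury causes an early, transient shift towards an il1b-rich inflammatory state, about fivefold above baseline at 6 hours and partly subsided by 24. These are shares of recovered macrophages, so they don't establish absolute numbers, the exact peak time or that individual cells switch on and then off.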